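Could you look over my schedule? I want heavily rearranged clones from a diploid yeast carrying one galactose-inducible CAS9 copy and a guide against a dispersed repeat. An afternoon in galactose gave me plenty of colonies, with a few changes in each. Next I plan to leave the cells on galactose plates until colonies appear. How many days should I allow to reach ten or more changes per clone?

Extra days probably won't get you there, so induce for two to four hours and then switch to glucose. Cutting promotes loss of heterozygosity and chromosome loss, and either can remove your only CAS9 copy. Long-term survivors probably gain a few changes, lose the gene and stop changing, while cells that keep cutting mostly die. Expect roughly three alterations per clone either way, excluding aneuploidy, but about a thousandfold fewer colonies after days of induction. Evidence is limited, so sequence a few clones to check, including those lacking CAS9, which are usually altered too.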